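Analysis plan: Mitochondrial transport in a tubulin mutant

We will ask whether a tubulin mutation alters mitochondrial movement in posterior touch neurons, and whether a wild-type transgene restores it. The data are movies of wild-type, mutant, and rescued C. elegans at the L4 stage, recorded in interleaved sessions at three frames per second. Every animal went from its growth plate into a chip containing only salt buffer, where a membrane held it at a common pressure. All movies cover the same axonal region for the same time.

We will compare the three genotypes without adjusting for immobilization. Separate calibration matters when a paralytic is used or restraint differs between groups, since 3 mM levamisole can raise the moving fraction about twofold while reducing anterograde speed. Our chips contained only salt buffer and ran at one pressure, so all recordings can enter a single analysis.

A scorer blind to genotype will classify a mitochondrion as moving if it travels at least 0.6 μm over five frames. Routine quality checks will cover stationary jitter and the visibility of dim mitochondria.

The primary outcome will be each animal's moving count divided by its total count. We will use one-way analysis of variance followed by Tukey's pairwise tests. Secondary outcomes will be speed and flux, each reported by direction. Flux per hour per 100 μm will equal 100 × number moving / (hours recorded × micrometers observed).

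We will attribute a change to the mutation if the mutant differs from wild type and the transgene reverses that difference. Conclusions will apply to this neuron and stage under mechanical restraint.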